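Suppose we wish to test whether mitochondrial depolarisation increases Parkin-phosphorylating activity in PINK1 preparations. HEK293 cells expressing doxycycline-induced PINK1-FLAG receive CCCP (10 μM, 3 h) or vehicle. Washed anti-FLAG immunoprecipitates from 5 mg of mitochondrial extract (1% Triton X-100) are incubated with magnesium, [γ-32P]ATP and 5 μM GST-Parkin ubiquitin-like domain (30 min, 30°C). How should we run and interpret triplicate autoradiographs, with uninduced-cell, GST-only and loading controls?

I start from what immunoprecipitation kinase assays were built on: soluble kinases that survive washing, dominate the activity on the beads and are similarly abundant across treatments. PINK1 is membrane-associated, but Triton should solubilise it, and its activating autophosphorylation can persist with phosphatase inhibitors. Its abundance does change, because CCCP stabilises the full-length protein, so I need the loading controls to distinguish more enzyme from more active enzyme.

Could another kinase supply the signal? It would have to survive washing, respond to CCCP and phosphorylate this small domain well enough to rival enriched PINK1, for which it is an established substrate. Uninduced cells given CCCP would expose nonspecific bead binders. A kinase riding on PINK1 itself remains possible but unlikely, and kinase-dead PINK1 would test that attribution.

I would run the assay as planned, with all samples on one gel at an unsaturated exposure, staining for substrate and blotting the beads for FLAG. I expect stronger labelling of GST-Parkin domain after CCCP, with little in uninduced or GST-only lanes. That would show that depolarisation increases Parkin-phosphorylating activity in the preparations, most reasonably through PINK1. I would claim greater activity per molecule only if the increase survives normalisation to full-length PINK1.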